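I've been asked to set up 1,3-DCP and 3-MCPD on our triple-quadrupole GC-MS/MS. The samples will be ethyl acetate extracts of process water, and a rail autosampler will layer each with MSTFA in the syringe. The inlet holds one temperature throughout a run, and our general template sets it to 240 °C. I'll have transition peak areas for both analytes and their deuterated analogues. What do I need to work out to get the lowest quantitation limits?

The reagent and sample share a syringe with no incubation, so my inlet is also my reaction vessel. A triple quadrupole can only detect the derivative that reaches it. With this chemistry, both analytes respond better near 100 °C than at 200–250 °C, so copying the template would cost me signal before I had tuned a single transition.

I'll begin at 100 °C and go no lower, since colder settings give smaller, more scattered peaks. Results differ between labs, which means I need a comparison on this instrument. I'll draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of standard, use 60 seconds splitless, and make three injections each at 100, 150 and 250 °C.

Our software displays internal-standard ratios by default, and those would hide any loss shared with the analogues. I'll export raw quantifier areas instead. If a cooler setting gives my weaker analyte the strongest repeatable peak, I'll save that in the method. If hot matches or beats it, I'll stay hot.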